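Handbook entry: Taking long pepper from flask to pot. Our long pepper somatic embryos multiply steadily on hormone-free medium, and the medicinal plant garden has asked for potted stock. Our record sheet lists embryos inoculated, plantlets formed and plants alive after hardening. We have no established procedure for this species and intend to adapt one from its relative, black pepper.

1. Test 30 g/L glucose against 30 g/L sucrose for conversion in hormone-free liquid Schenk and Hildebrandt medium, with at least three flasks each. In black pepper, glucose gives thick taproots and nearly complete survival after direct potting, whereas sucrose loses about half despite charcoal rooting.
2. Score taproot thickness, branching and glassiness, because counting rooted plantlets conceals weakness.
3. Harden both groups and choose the higher conversion fraction multiplied by survival fraction. The black pepper evidence comes from one laboratory, and long pepper may prefer another sugar.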